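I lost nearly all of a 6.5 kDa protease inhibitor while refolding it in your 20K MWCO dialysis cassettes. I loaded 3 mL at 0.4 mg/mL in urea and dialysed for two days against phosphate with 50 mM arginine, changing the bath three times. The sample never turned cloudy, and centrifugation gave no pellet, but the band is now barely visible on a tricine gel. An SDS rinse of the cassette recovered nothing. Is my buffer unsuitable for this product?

Your buffer is probably fine. The protein almost certainly passed through the membrane, because 6.5 kDa is far below a 20K cutoff, and two days with three bath changes gave it plenty of opportunity. Phosphate and arginine are both compatible with dialysis cassettes. The clear sample and absent pellet argue against precipitation, and the empty SDS rinse argues against adsorption.

For the next attempt, use a 2K MWCO cassette. The usual rule is a cutoff no more than a third to a half of the protein's mass, so 3.5K may work but leaves less margin over a long dialysis. Keep the same buffer and protein concentration, and dialyse your 3 mL against 500 mL to 1 L at 4 °C, changing after about three hours and again three hours later, then leaving it overnight. Tighter membranes exchange more slowly, so add another change if residual urea matters. If the inhibitor has disulfides, as many small ones do, and starts out reduced, include about 1 mM reduced and 0.2 mM oxidised glutathione near pH 8 during refolding.

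Save some starting material and run it on a tricine gel beside samples from the first change and the end, correcting for any volume change. That will confirm retention, and an inhibition assay will tell you whether it has folded. If you can't get a tighter cassette promptly, dilute the sample ten- to twentyfold into refolding buffer and recover it by ion exchange. Any centrifugal concentrator you use should also have a 2K or 3K cutoff.

The missing 1.2 mg is most likely in the baths, particularly the early ones. If you kept them and the protein is precious, you may be able to capture it on a small ion exchange column after lowering the conductivity and adjusting the pH to suit its pI. Otherwise, starting again will be quicker.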